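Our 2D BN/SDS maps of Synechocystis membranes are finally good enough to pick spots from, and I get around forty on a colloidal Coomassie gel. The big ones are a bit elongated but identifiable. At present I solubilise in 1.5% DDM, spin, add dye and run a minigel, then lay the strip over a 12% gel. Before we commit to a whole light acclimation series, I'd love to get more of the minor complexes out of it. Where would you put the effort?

I'd put the effort into detection and a larger first dimension. Forty identifiable spots is a healthy map, and some elongation of the abundant ones is normal.

1. Stain a duplicate gel with SYPRO Ruby or MS-compatible silver to see what you're already resolving. Choose fluorescence for the series, because silver quantifies poorly.
2. Move to a 16 to 20 cm gel with a roughly 4 to 13% gradient, run cold overnight. Try two to three times your present load, keeping the detergent to protein ratio constant.
3. Compare 0.5, 1 and 1.5% DDM, plus 2% digitonin, on one membrane batch. Milder conditions may preserve fragile assemblies, though they extract less.
4. If the photosystems still mask things, prefractionate on a sucrose gradient. This adds variability, so reserve it for particular targets.

If you can afford the mass spectrometry, cutting a native lane into 30 to 60 slices will reveal far more minor complexes than spot picking. For known targets such as NDH-1 or FtsH, blotting is cheaper.

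Before committing, pilot your two extreme light conditions, since some complexes may only appear in one. Load by protein or cell equivalents, because chlorophyll per cell falls in high light, and freeze aliquots of pooled membranes as a reference for every run.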